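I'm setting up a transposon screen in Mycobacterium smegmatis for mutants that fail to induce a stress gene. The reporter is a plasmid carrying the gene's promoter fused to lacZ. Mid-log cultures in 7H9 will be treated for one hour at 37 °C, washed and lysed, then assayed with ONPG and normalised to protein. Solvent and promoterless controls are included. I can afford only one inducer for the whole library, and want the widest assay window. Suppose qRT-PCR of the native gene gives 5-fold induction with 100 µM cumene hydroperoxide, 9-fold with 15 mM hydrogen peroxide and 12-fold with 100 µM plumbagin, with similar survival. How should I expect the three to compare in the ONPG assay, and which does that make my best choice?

The transcript figures put plumbagin first, hydrogen peroxide second and cumene hydroperoxide last, so plumbagin is the natural pick. But ONPG measures active enzyme, and these cells must make it during one hour of continuous stress, with no recovery before lysis.

If I chose plumbagin, ran everything properly and got a feeble window, what would explain it? Its colour could interfere at 420 nm, but washing should remove most of that. Multiple plasmid copies could titrate a repressor and raise the baseline, but that would tend to compress all three responses. Protein normalisation should handle modest growth differences. The likeliest explanation is that the message accumulated but yielded little working enzyme.

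That seems a real prospect at these doses. Plumbagin cycles continuously, draining reducing power and generating superoxide, and it also attacks thiols. Damage to iron-sulfur enzymes would restrict energy and amino acid supply just when the cell needs to build a very large tetramer. Hydrogen peroxide at 15 mM is also a heavy insult, likely to stall translation for part of the hour, although catalase will shorten the exposure. Similar survival does not reassure me, because cells can suspend protein synthesis and still form colonies later. Neither control would reveal this.

Cumene hydroperoxide can damage membranes, but 100 µM is a modest load for an organism with dedicated organic peroxide defences. I expect translation to continue better, letting more of its smaller transcript response become enzyme.

I would choose cumene hydroperoxide, expecting the widest window, perhaps two- to fourfold, with hydrogen peroxide and plumbagin giving weaker responses, possibly near baseline. I am only moderately confident, since I have inferred the translation block from the chemistry and doses. Before committing the library, I would run the parent reporter strain once through the exact ONPG protocol with all three inducers, and let that measured window confirm or overturn the choice.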